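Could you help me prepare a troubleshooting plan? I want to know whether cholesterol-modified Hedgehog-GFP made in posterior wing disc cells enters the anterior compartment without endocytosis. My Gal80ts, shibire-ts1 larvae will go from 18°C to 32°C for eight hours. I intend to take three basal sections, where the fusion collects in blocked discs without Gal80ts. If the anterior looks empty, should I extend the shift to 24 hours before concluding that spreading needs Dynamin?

Your larvae carry Gal80ts, but your imaging depth comes from discs without it. Those discs express constitutively, and under the block they show basal membrane accumulation together with more apical puncta. Yours start expressing when the block starts. In that case the fusion does reach anterior cells, but mostly as puncta, and basal accumulation is not visible at either 8 or 24 hours. Three basal sections could look empty in a perfectly good experiment, however long you choose between those times. Work through it in this order.

1. Keep the eight-hour shift, which suits a question about new protein. Check that the cross supplies wild-type Dynamin and a fluorescent marker to the posterior cells, so that the source retains endocytosis and its border is clear.
2. Leave some siblings at 18°C as uninduced controls. Also warm larvae with normal Dynamin, to see induced signal without the block.
3. Confirm that posterior cells are green after the shift. If they are dark, check the genotype and incubator before interpreting the anterior.
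4. Set the stack limits above the apical surface and below the basal surface, and acquire a section roughly every 0.5 µm.
5. Search every section beyond the marked border, judging puncta against the uninduced background. Expect them both apically and basolaterally. To the eye they seem commoner apically, but count all levels rather than trusting that appearance.
6. Block several constitutive discs for the same eight hours and image them alongside several induced discs without altering the settings. Comparing their basal membranes checks that your setup can detect the accumulation where it occurs. Its strength varies, so one disc is too few.

Replace the three basal sections with complete stacks, stay at eight hours, and score entry from anterior puncta at all depths.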